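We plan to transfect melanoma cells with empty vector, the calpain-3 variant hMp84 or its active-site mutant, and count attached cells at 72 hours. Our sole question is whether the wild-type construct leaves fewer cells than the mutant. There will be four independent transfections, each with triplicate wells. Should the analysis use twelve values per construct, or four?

Comparing a protease with its disabled twin can mislead if you assume that the twin stays in one piece. Other enzymes may still cut it, which probably explains why both forms of hMp84 give similar fragments in melanoma cells.

That causes an error only when band patterns are used to infer activity or self-cleavage. Your mutant may well be cut, but you are asking which construct leaves fewer cells, and the counts answer that directly.

Use four values, in the ordinary way. Average the triplicate wells within each transfection, express each mean relative to its empty vector control, and compare wild type with mutant by a paired test. Report the difference with its confidence interval.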